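A microbiologist studying honey would naturally assume that whatever antibacterial activity disappears with catalase was due to peroxide. Destroying peroxide is what catalase does, after all. But it can also blunt methylglyoxal, a second antibacterial substance in honey, and peroxide then gets credit for both. A subtraction cannot tell you what you have subtracted.

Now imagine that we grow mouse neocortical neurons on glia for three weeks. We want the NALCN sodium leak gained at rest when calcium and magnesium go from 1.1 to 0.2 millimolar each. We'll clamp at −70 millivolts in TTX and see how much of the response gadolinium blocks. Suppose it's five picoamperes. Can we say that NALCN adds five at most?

Notice that we are again naming a quantity after the reagent's best-known target, so whatever else it removes gets the same name. Gadolinium is our catalase, and NALCN our peroxide. Our methylglyoxal is probably a voltage-dependent outward current, still unidentified, which low divalents bring on and gadolinium blocks. But there's a twist. The honey's two ingredients work together, so the share comes out too big. Our two currents flow in opposite directions, so it comes out too small. Five picoamperes could be the remainder of a much larger leak.

What you should do is make the same subtraction at every ten millivolts from −100 to −50. NALCN reverses near zero, so if your curve crosses near −60, you have a mixture. Don't fit a line through it. Go to −100, where the outward current seems weakest, and take seven-tenths of that value to allow for the smaller driving force at rest. And you still can't say "at most". That rough figure assumes Ohm's law, but NALCN in cell lines can lose conductance as you hyperpolarize, so you may still be reading low.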